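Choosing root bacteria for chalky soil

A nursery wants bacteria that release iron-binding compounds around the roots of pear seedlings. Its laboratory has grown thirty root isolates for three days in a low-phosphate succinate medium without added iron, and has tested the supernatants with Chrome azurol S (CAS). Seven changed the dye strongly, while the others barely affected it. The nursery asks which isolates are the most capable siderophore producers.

These readings show only what each isolate makes in one medium. Siderophore output depends on the carbon source, and a strong producer on glucose can look negative on succinate. The reverse also occurs, so simply switching substrates risks missing different isolates.

Wash precultures three times in saline and grow all thirty in separate glucose (20 mM) and succinate cultures, using M9-type medium without added iron. Include a third substrate, such as 5 mM benzoate, where feasible. Sample on days 3, 5, and 9.

Low phosphate reduces interference with CAS, but can cost more than half the yield. The loss varies, so compare about 70 mM with one-tenth strength on several isolates, recording biomass and final pH. If full strength yields more, keep it and dilute both supernatant and medium blank at least fivefold in water.

Read the stable color at 630 nm and calculate (blank − sample)/blank. Convert with desferrioxamine B standards in equally diluted medium, then multiply by the dilution factor. Rank each isolate by its best titer, treating close values as ties.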